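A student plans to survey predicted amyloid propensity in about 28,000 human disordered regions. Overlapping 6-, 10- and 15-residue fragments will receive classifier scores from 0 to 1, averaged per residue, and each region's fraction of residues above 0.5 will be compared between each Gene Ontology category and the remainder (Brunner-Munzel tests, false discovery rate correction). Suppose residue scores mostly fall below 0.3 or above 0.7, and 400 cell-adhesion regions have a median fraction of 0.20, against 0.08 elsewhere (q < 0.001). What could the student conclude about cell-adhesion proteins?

The obvious reading is that the disordered regions of cell-adhesion proteins contain more sequence predicted to be amyloid-prone than other human disordered regions do. In the median adhesion region, one residue in five scores above the threshold, against about one in twelve elsewhere, a 2.5-fold difference. The Brunner-Munzel test indicates that a randomly chosen adhesion region tends to have a higher fraction than a randomly chosen region from the remainder, and the small q value shows that this survives correction for testing many categories.

What could undo this is the choice of 0.5, which is a convention. If many residues scored close to it, a small difference in scores could become a large difference in fractions. For example, adhesion residues clustered at 0.52 and others clustered at 0.48 would look very different at a cutoff of 0.5 and nearly identical at 0.55. The list of enriched categories would then depend on where the line happened to be drawn.

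That requires a substantial pile of scores near the line, and here they mostly lie below 0.3 or above 0.7. These are the per-residue scores, so the separation is present after averaging over fragments. Moving the cutoff to 0.4 or 0.6 would reclassify only residues in the sparsely populated middle. Lowering it would nudge the fractions up in both groups, and raising it would nudge them down in both. The exact medians might shift, and a category on the edge of significance might come or go, but a gap of 12 percentage points based on 400 adhesion regions is very unlikely to disappear.

The obvious reading therefore holds. The student can conclude that disordered regions in cell-adhesion proteins are enriched for predicted amyloid-prone sequence, with a median of 20% of residues against 8% in the rest of the set.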